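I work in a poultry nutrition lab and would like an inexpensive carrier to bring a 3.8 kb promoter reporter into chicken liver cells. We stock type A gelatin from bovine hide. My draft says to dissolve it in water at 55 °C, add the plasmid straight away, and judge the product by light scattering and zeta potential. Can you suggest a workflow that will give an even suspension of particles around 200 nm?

Let the dissolved gelatin come down to 37 °C, and warm the DNA to match, before combining them. Skipping that wait risks a much less even suspension with particles twice the size or more. This guidance comes from one porcine gelatin, so test your bovine material at 23, 37 and 55 °C.

Work in purified water near pH 6. Add 100 µg/mL plasmid to equal volumes of gelatin at 2–10 mg/mL, giving mass ratios of 20:1 to 100:1, and vortex each at full power for a minute. Select a tube with a small net charge, a diameter of 150–200 nm and a polydispersity index near 0.2. Avoid untested intermediate ratios, where neutrality may cause clumping.

To prepare the formed particles for medium, alternate 30 minutes at 55 °C with 5 minutes at 0 °C four times. Heating at this point replaces chemical crosslinking. Its benefit is known only at 30:1, so compare cycled and uncycled samples by nanoparticle tracking before and after four hours in your medium at 37 °C.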